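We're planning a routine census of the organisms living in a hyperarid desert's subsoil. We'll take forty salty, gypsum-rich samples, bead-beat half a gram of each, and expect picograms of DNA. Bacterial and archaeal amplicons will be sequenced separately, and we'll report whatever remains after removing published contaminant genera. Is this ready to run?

Look at the words "whatever remains". They rely on one filter to catch a mixed category, and a filter tuned to certain members lets the others through without any warning. Genome annotators see this when standard repeat searches miss long tandem arrays and still return a respectable total.

Your list will likewise remove a reassuring number of reads, but it comes mainly from surveys of bacteria. Archaea, including methanogens, have been found in extraction blanks too. Any in your extracts would be reported as desert inhabitants, with their shares inflated by the deletions. I can't say that your reagents carry them, but at picogram inputs it needs checking.

So it isn't quite ready. An archaeon's absence from the list is no evidence that it lives in your soil, even if the habitat suits it. Add field, extraction and no-template controls, and sequence all of them with both primer sets, including those with no visible product. Check exact variants against them before filtering, and reserve "probable resident" for those that recur in soil and stay out of the controls.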